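A hasty observer, seeing hormone-deficient fly larvae moult after a meal of cholesterol, would declare them cured and blame their cholesterol supply. Yet extra cholesterol can push a generally weak hormone pathway through one moult, probably using leftover enzyme activity. The larvae then stall, well short of the stage that the hormone itself allows.

Plant geneticists can also declare a cure too soon. In Arabidopsis repair mutants, a second mutation can make chromosomes look whole at the first meiotic division, only for them to fragment at the second. Until then, the pieces are probably held against their sister chromatids. Each apparent rescue passes an easy test and fails a harder one.

**Worked case**

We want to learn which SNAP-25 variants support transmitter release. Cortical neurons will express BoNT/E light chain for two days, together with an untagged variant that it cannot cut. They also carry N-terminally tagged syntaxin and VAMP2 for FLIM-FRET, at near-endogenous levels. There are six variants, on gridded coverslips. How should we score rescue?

The convenient score, FRET in boutons, falls short of the outcome we care about. Two proteins can meet without forming a machine able to fuse membranes. Their meeting corresponds to the single moult or the whole-looking chromosome, and counting it would credit useless variants with partial rescue.

Here, waiting for a later stage will not remove the false signal. Even with no replacement SNAP-25, syntaxin and VAMP2 remain about 16% bound in silenced boutons, probably as binary complexes promoted by the active zone. What nearly disappears is the post-fusion cis pool, and with it the FRET along axon shafts.

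Include cultures with no replacement and cultures with an uncleavable but otherwise normal SNAP-25, matching acceptor expression throughout. Expect hotspots in both. Rank variants by shaft signal, or by a C-terminally tagged pair that reports only cis complexes. Then record evoked release from the promising ones before calling any of them a rescue.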